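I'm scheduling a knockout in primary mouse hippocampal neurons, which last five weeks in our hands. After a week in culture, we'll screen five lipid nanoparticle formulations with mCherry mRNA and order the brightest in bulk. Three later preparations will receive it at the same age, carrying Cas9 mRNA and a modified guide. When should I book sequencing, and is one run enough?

Culture survival would be most people's concern, but five weeks easily covers a harvest two weeks after dosing.

Your calendar does commit you to a carrier before it has held the intended payload. Rankings can depend on payload, and replicating only the winner never exposes a wrong choice. With short mCherry mRNA deputising for a long transcript plus a guide, three preparations could agree nicely on needlessly poor editing.

In human neurons, a formulation far brighter with GFP can be the weaker editor, for reasons that remain unproven. I'd suspect the same risk with mCherry in mouse cells, so compare editing before eliminating anything.

Book three runs. The first, two weeks after dosing, should cover all five formulations with Cas9 mRNA and guide at 1:1 by mass. Start at 125 ng total RNA per 20,000 cells, add a lower dose, use triplicate wells and record viability. The second checks the leader with fresh particles and a new neuron preparation. Only then order in bulk, and keep the third run for the experiment itself.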